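How many things does one mutation break? Consider the enzymes that join isoleucine to transfer RNA. A standard substitution switches off their error correction, but in some species it slows the joining reaction as well, by an unknown mechanism. Ascribe every change in rate to error correction, and you exaggerate it.

Or consider a protein tail that must be phosphorylated before its partner, 14-3-3, can grip it. Remove the last residue and binding seems to disappear in cells. Supply the phosphate synthetically, and binding is only moderately weakened. The shortened tail was also being phosphorylated poorly.

Each measurement sums an intended injury and an accidental one.

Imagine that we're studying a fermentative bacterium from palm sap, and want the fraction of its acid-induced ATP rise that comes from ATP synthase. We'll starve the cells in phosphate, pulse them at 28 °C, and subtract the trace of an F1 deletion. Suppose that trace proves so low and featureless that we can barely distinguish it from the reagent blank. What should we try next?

You might concentrate the cells. But a more precise flat line would still have two possible meanings. Losing the synthase is our intended injury. The accidental one, corresponding to slow joining or poor phosphorylation, would be losing substrate-level ATP production. Subtraction would then hand the synthase everything, whatever its true share.

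That is a live danger in Zymomonas mobilis, whose starved F1 deletion responds feebly to glucose. Its FO deletion, missing the proton channel, responds normally, and still makes some ATP after acid. We don't know why, so we must test our own organism.

We can't bypass the second defect as the peptide chemist does, but we can look for a mutant without it. Add an FO deletion. Split each starved strain, wild type included, between acid, mock and 5 mM glucose, and measure absolute ATP per biomass. Subtract only a mutant whose glucose response is normal. If both fall short, don't calculate a fraction.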